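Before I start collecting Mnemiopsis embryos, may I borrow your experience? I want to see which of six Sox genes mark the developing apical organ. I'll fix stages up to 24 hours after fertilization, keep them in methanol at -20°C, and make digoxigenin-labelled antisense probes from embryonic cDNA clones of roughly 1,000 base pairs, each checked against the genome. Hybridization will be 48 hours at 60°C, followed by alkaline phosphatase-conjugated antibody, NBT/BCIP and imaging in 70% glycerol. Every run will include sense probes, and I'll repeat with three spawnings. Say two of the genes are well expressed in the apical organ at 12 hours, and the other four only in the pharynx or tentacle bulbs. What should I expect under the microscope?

Let's imagine we finish with the wrong list of apical organ genes despite clean sense controls, and work backwards. One step those controls can't see is whether each antisense probe works, since a failed probe and a silent gene both leave a blank. That would matter if a gene stained nowhere. Here, though, the four genes absent from the apical organ should stain the pharynx or tentacle bulbs, so each shows that its own probe works in the same embryo. The other two show that reagents reach the apical organ. We could miss faint expression, but we are unlikely to miss a good marker.

Could we instead get a false positive because one Sox probe binds another's transcript? Sense probes wouldn't reveal that either, and all six genes share an HMG box. However, that box is only about 240 bases of a roughly 1,000-base probe, and paralogues usually differ considerably at the nucleotide level even there. Cross-hybridization needs long, closely matched stretches to survive 60°C in standard formamide buffer and stringent washes. With clones checked against the genome, that is unlikely.

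Finally, we could misassign a patch, because the embryo is small and its tissues overlap in a whole mount. By 12 hours, though, the apical organ, pharynx and tentacle bulbs occupy distinguishable positions, and rolling the embryo in glycerol for lateral and aboral views should separate them.

So we should see what you hope for. Two probes will give a compact blue-purple domain at the aboral pole, opposite the mouth, centred between the comb rows in aboral view. The other four will leave that spot essentially clear, staining either the pharynx running inward from the mouth or paired patches on either side in the tentacular plane. Sense embryos should be nearly colourless, and you can go ahead as planned.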